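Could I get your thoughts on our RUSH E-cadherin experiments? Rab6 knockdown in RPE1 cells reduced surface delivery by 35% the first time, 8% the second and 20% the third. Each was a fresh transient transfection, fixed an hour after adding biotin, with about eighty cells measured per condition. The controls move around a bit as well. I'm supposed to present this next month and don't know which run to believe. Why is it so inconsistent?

Variable knockdown between transfections is my best bet. Believe all three runs, which suggest a modest reduction of about 20%, with its size still uncertain.

1. Check Rab6 depletion by blot or staining in every run. If the effect tracks depletion, standardise seeding density and siRNA timing, usually 72 hours.
2. Reporter expression may differ, which would also move your controls. Plot surface/total against total signal per cell, and compare matched expression ranges. A stable line is the fallback.
3. One hour may catch delivery while it is changing quickly, and Rab6 loss tends to delay it. Fix at 30, 60 and 120 minutes, using prewarmed biotin medium.

Aim for two or three more runs. Present each run's mean paired with its own control, using experiments as your n, since extra cells won't fix variation between days.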